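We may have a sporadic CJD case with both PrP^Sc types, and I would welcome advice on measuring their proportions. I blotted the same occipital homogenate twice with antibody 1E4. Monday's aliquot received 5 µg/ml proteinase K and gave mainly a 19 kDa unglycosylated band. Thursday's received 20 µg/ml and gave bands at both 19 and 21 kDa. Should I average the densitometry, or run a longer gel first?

Neither would help yet, because pure type 1 could explain both days. When digestion is light, 1E4 can display a 19 kDa band that yields to 21 kDa as enzyme increases beyond 25 µg/ml. It may favor a shorter, weakly resistant fragment, although that explanation is unproven and observations are few.

What you need to learn is which bands last. Set up matched aliquots with 0, 5, 10, 25, 50 and 100 µg/ml proteinase K for 60 minutes at 37 °C. Do likewise for known type 1, known type 2 and non-CJD tissue, and blot everything with both 1E4 and 3F4.

Locate the doses giving 21 kDa, 19 kDa and no signal in those respective controls. Expect to need at least 50 µg/ml. Suspect coexistence only if your case keeps both bands there. A lone 21 kDa band supports type 1, while a lone 19 kDa band confirmed by 3F4 supports type 2. Loss of all signal, with 3F4 negative, calls for investigating protease-sensitive PrP^Sc. Until then, record your sizes and conditions without a type.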